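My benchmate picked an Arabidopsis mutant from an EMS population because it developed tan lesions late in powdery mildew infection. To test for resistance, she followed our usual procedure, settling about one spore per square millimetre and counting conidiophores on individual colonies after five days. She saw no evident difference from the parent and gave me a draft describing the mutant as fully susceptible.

Spore density can govern how soon such lesions form, and mildew keeps reproducing while its host tissue lives. Her sparse, early count may therefore have ended before resistance began. I advised inoculating mutant and parent together at roughly 100 conidia/mm², with her sparse treatment alongside. At seven days she should stain the heavily inoculated leaves, count conidiophores in random fields without skipping necrotic or empty ones, and divide by the mm² surveyed, since colonies will overlap. Equal counts would support her draft only if lesions had appeared well before harvest.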